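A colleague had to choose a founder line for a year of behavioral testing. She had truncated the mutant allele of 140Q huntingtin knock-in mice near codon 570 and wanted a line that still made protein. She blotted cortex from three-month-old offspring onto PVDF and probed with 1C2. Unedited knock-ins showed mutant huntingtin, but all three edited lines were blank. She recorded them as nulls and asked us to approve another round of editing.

Keep these lines until the blot has been repeated. At endogenous levels, 1C2 can miss exon 1-sized huntingtin despite its long glutamine tract, and PVDF can lose it while retaining longer forms. Signal in the unedited lane therefore does not validate the blanks.

She should sonicate cortex in RIPA with protease inhibitors, separate whole lysate on 4-12% Tris-glycine, and transfer to nitrocellulose, including the stacking region. Provided the human epitope after the proline-rich region is intact, mEM48, titrated from 1:50, should reveal soluble protein and any aggregates.

Even these long alleles may yield only an exon 1-sized band. It runs near 50 kDa on this gel but can approach 100 kDa on Tris-acetate, so she needs a repeat-matched exon 1 transgenic lane. A wild-type lane must lack the band, since mouse IgG heavy chain runs there too.

Experience differs among laboratories, so she should compare both antibodies and membranes on her own lysates. A sequence-confirmed line that keeps the small band and loses full-length mutant protein remains a candidate for behavioral testing.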